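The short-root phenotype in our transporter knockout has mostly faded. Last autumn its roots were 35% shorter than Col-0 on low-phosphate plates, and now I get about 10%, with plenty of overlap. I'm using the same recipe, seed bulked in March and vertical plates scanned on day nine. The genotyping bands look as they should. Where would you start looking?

I'd start with the agar, especially if you've opened a new tub since autumn. Agars contribute varying amounts of phosphate and iron, so the same recipe can give quite different low-phosphate plates.

First, compare absolute root lengths in your old and new scans. If Col-0 has changed too, particularly if it is longer, less hairy or less purple, suspect the plates or cabinet. If only the mutant has changed, the seed becomes more suspect, although extra phosphate could also rescue it selectively.

These are the causes I'd consider, in order:

- The plates may contain more phosphate. Check agar and sucrose lots, use acid-rinsed glassware, and compare old and new ingredients with a molybdate blue assay.
- Available iron may have fallen, which weakens root arrest on low phosphate. Make fresh iron stock, and check the pH and autoclave time.
- The growth conditions may have drifted. Measure light and temperature at the shelf, and match last autumn's sealing tape, plate volume and root exposure to light.
- The March seed may have different phosphorus reserves, especially if its parents were fed more. Use mutant and Col-0 seed from plants grown together. Mark root tips on day three or four so that germination differences don't count as growth differences.
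- The knockout may be leaky, mainly if it is an intronic T-DNA insertion, which can be spliced out while genotyping normally. RT-PCR across the site will check that.

The quickest test is to sow old and March seed of both genotypes on old and current agar, borrowing another lot if necessary. Include no added phosphate, your usual low level and a sufficient control, with three plates each and both genotypes on every plate. If the phenotype follows the agar, reserve enough of a good lot for the whole project. If it follows the seed, rebulk both mutant batches beside Col-0. Should they still differ, the March parents may have differed at a background mutation or, in a T-DNA line, a rearrangement beside the insertion. Neither need change your bands, so checking means sequencing plants from both batches, ideally with long reads.

If nothing restores it, test a second allele or a complemented line before building on the original 35%.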